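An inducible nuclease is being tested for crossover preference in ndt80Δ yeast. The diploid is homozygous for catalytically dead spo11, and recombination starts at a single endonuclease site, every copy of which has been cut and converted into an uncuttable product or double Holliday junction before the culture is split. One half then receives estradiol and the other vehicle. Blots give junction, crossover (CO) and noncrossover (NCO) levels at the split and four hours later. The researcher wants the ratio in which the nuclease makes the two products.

Most people would first subtract the vehicle culture from the induced culture and divide the extra COs by the extra NCOs. Tracing where each product comes from shows whether that works.

Let C and N be the CO and NCO levels at the split. Suppose the nuclease resolves an amount R of stored junctions, with a fraction p becoming COs. The quantity sought is p/(1 − p).

Next, allow for a background. If young intermediates are present, the vehicle culture gains an amount A of NCOs from them. In the induced culture, the nuclease may redirect an amount D of those future NCOs into COs.

The vehicle culture thus ends with C crossovers and N + A noncrossovers. The induced culture ends with C + pR + D crossovers and N + A + (1 − p)R − D noncrossovers. Subtracting and dividing gives:

(pR + D) / ((1 − p)R − D).

In an ordinary ndt80Δ arrest, Spo11 keeps making breaks, so D can be substantial. This is the probable reason an unbiased enzyme can look CO-specific there, and why breakage must be shut off before induction.

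In this strain, Spo11 is inactive and the only initiating site was exhausted before the split, with its breaks already converted to products or double junctions. There is no supply of young intermediates. Both A and D are zero, and the expression reduces to p/(1 − p). The usual calculation is correct without further treatment.

1. Express each band as a percentage of its lane's signal.
2. Confirm on the existing blots that junctions persist with vehicle and fall as products appear with estradiol.
3. At four hours, calculate (induced CO − vehicle CO) / (induced NCO − vehicle NCO).
4. Repeat with independent cultures to judge the scatter.

A ratio around one indicates unbiased resolution, and a much larger one indicates CO preference on the junctions stored at this site.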